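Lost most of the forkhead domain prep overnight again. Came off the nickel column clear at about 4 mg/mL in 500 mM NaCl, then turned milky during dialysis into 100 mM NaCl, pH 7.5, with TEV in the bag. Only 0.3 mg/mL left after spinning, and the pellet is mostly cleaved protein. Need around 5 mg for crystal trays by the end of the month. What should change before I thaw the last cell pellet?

Keep the salt high through cleavage. The drop to 100 mM NaCl is the likeliest culprit, since basic DNA-binding domains often precipitate at low salt, and TEV still works in 500 mM. Losing the tag may contribute, particularly if it is MBP or SUMO.

Before thawing, use the leftover supernatant for a quick test. Concentrate small portions in 100, 300 and 500 mM NaCl, leave them overnight, then spin and measure what stays soluble. If any uncleaved protein remains, compare it with and without TEV. Precipitation only at low salt implicates the buffer, while precipitation after cleavage at every salt implicates the construct.

For the prep, I would do this:

1. Lyse half the pellet if the yield allows. Include nuclease and a 1 M NaCl wash on the nickel column, because carried-over nucleic acid can coprecipitate as the salt falls. Aim for an A260/A280 near 0.6.
2. Dilute the eluate promptly to about 1 mg/mL. Dialyze at 4 °C into 20 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 0.5 mM TCEP, keeping the pH at least one unit from the cleaved protein's pI.
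3. Trial cleavage on 100 µL for a few hours before committing the rest. Use about 1:25 TEV to protein by mass, and allow the bulk overnight.
4. Remove the tag and His-tagged TEV on nickel with 20 mM imidazole, then run size exclusion in high salt.
5. Concentrate in short spins, mixing between them, and stop at the first haze.

If the trays are for a DNA complex, add a 1.2-fold molar excess of duplex in high salt, then step down to 150 mM. The complex is often much more soluble than the free domain.

If it still precipitates, try 50 mM each of arginine and glutamate, or screen with a small tag left on. Any saved precipitate is also worth resuspending in 1 M NaCl, keeping whatever runs as a monomer on size exclusion.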